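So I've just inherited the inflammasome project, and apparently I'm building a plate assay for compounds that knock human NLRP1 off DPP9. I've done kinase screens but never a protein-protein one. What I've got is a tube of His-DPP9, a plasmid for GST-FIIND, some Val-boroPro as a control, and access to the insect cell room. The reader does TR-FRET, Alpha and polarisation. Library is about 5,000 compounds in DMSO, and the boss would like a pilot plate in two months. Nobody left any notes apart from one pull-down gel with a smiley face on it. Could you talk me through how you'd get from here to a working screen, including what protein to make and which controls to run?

I'd build a TR-FRET assay with terbium anti-His and acceptor-labelled anti-GST. Your main hurdle is the protein: DPP9 binds one intact FIIND (ZU5 plus UPA) and a second, free UPA, whose N-terminus enters the active site and competes with Val-boroPro. Human FIIND stays together after self-cleavage, so express the free UPA separately. FIIND alone can give that happy pull-down, but binds only with micromolar affinity and resists Val-boroPro. The need for extra UPA may vary between preparations, so compare with and without it.

1. In weeks 1 to 3, sequence the plasmid and make baculoviruses for GST-FIIND (residues 1064 to 1376, ideally M1184V to limit oligomers), His-DPP9 and SUMO-UPA. Fuse SUMO directly to residue 1213, so cellular proteases expose the native N-terminus. Check your DPP9 by gel, size exclusion and Gly-Pro-AMC cleavage.
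2. In weeks 4 and 5, co-express in Sf9 cells, with and without SUMO-UPA. Purify by glutathione and size exclusion, discarding oligomers. Remove GST from a portion for SEC-MALS: expect a leading peak around 250 to 265 kDa, versus 200 for bare DPP9. Repeat the pull-down with and without 10 µM Val-boroPro.
3. In week 6, titrate the complex from 1 to 100 nM in 20 µL, using white 384-well plates. Start with 25 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT, 0.01% Tween-20 and 0.1% BSA. Choose a concentration below saturation, and check that the signal holds after dilution.
4. In week 7, test DMSO tolerance and Val-boroPro dose response. Add compound to the complex and read at one, two and four hours.
5. In week 8, run the pilot at 10 µM, aiming for Z′ above 0.5.

Give each plate 16 wells each of DMSO and Val-boroPro, plus wells with either protein alone. During development, include GST alone, untagged FIIND as a competitor, and the preparation without UPA. Val-boroPro may only partly lower the signal, because the intact FIIND binds outside the active site.

If the window is poor, replace GST with a biotinylated AviTag, since GST dimerisation can mask displacement. Putting it on UPA's C-terminus lets you follow that fragment directly. Alpha is the fallback for weak signal, while polarisation would need a small tracer.

Counterscreen hits against a His-GST fusion for detection artefacts, then in the Gly-Pro-AMC assay to separate ordinary DPP9 inhibitors from interface blockers. Start the viruses now, as two months leaves little slack.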